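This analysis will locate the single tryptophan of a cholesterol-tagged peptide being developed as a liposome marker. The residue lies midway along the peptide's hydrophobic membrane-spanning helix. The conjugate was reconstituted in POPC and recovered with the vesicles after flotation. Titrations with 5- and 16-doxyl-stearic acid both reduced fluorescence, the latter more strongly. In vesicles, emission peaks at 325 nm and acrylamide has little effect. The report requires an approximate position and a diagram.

We will use the conventional comparison of the two probes. That comparison can mislead when a tag tethers an otherwise soluble peptide and only 16-doxyl quenches, since the mobile label may be reaching a residue at the surface. Here the tryptophan is carried into the bilayer by a membrane-spanning helix. Both probes quench it, as expected, and the existing flotation, emission and acrylamide data agree with insertion. No additional localization experiments are needed.

1. We will subtract matching vesicle blanks and correct intensities for dilution and any inner-filter absorption, so that optical losses are not counted as quenching.

2. We will express each probe's concentration as its amount in the membrane, allowing for partitioning. This step matters most to the comparison, because unequal loading could imitate a difference in proximity.

3. For each probe, we will fit I₀/I = 1 + Ksv[Q]. I₀ is intensity without probe, I is intensity at membrane concentration [Q], and Ksv is the quenching constant. If a plot curves, we will use its initial linear region and report that restriction.

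4. We will compare the constants, with their uncertainties, at the same lipid concentration, peptide loading and temperature. If the 16-doxyl constant remains clearly larger, we will assign the tryptophan to that probe's nominal region, toward the bilayer center. If correction makes the constants indistinguishable, we will report a position within the acyl chains without favoring either region.

5. We will draw the helix across the bilayer, with tryptophan in the hydrocarbon core and cholesterol among the lipids. The caption will give both constants and the emission maximum.

The position will be stated as an approximate zone, because the labels and the side chain each move through a range of depths.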